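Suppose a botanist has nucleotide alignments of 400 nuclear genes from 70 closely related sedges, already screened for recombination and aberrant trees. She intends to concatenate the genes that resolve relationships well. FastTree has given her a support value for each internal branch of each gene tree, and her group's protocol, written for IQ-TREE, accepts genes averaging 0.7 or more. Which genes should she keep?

Begin with how a support arises. A program compares the likelihood of a branch with those of its two neighboring rearrangements under a substitution model. The value therefore depends on the model and implementation as well as the alignment.

For a tree with n internal branches, define S = (s₁ + … + sₙ)/n, counting zeros. If a program raises supports by an average of d, then S rises by d. Applying cutoff c to those scores amounts to applying c − d to the originals.

For FastTree's SH-like values relative to IQ-TREE's SH-aLRT values, d can be large enough to turn roughly half passing into nearly all passing. Poorer fit of FastTree's fixed model is a proposed explanation.

Two remedies follow. Preferably, she eliminates the shift by running `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` and keeping genes with S/100 ≥ 0.7. Alternatively, she scores about 50 representative genes both ways and raises the FastTree cutoff to minimize disagreements.

That untested alternative requires similar rankings and verification on fresh genes. Evidence for the gap comes from closely related bacteria, so paired scores would also reveal its size in sedges.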